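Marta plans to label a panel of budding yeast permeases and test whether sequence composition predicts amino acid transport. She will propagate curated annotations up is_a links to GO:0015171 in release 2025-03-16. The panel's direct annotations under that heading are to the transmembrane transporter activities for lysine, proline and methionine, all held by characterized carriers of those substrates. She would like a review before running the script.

Propagation misleads when a contributing term contradicts the class. In this release, that happens with glutamate-gated ion channels (GO:0004970), which are wrongly placed among amino acid transporters and bring in AtGLR3.3 in Arabidopsis.

Marta's positives come entirely through lysine, proline and methionine transport. Each term describes an amino acid crossing a membrane, and each protein is a real carrier. The channel branch contributes nothing to her panel, so cutting it would change no label. She should run the script as planned.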